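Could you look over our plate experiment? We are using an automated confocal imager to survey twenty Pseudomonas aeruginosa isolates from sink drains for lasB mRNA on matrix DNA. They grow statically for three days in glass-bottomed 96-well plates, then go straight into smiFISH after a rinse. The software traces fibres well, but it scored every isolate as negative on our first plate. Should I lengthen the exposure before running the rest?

Spend your next plate on a DNase I titration. RNA attached to native fibres is largely hidden from probes by the DNA, so longer exposures will mostly collect background.

Assign each isolate wells at 0, 0.02, 0.05 and 0.1 mg/mL, using RNase-free enzyme in 100 mM Tris (pH 7.5), 25 mM MgCl2 and a calcium chloride supplement. Stagger dispensing so that every well gets 30 minutes at 37°C. Rinse once, then resume your formamide equilibration and overnight hybridisation. Include equally digested scrambled, FLAP-only and knockout wells.

Have the software report fibre continuity alongside probe brightness and overlap, and stop it from scaling contrast to dead cells. Pick the lowest shared dose that produces definite signal without breaking up the network. I would expect 0.05–0.1 mg/mL, although there is little evidence beyond one laboratory strain, which is why each isolate needs checking.

Hold that dose and enzyme lot constant across plates. If an isolate dissolves, mark it unscorable. If it stays dark, try five-day growth before recording lasB as undetected.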